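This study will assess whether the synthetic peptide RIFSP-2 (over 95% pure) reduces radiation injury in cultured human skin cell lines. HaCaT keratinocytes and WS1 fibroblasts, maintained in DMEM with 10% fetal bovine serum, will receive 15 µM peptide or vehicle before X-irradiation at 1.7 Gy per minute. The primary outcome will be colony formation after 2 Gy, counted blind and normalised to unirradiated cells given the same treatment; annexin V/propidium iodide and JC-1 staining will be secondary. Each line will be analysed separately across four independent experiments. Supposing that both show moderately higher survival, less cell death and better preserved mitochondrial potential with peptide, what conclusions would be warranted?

Let's imagine that our claim of protection turned out wrong, and ask what the controls missed. We might blame HaCaT's mutant p53, which alters arrest and apoptosis after irradiation. But a quirk of that line would not explain the same benefit in WS1, an unrelated, non-immortalised fibroblast line. It limits what we can say about normal keratinocytes, but is unlikely to explain both results.

Could the peptide simply help cells attach or grow? Normalising to unirradiated, peptide-treated cells removes a general plating advantage. What could slip through is extra division between seeding and irradiation, since a two-cell cluster has two chances to form a colony. That needs a substantial growth difference, which is unlikely over a short pretreatment, and it would not readily explain both reduced cell death and preserved mitochondrial potential.

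So we can conclude that pretreatment with 15 µM RIFSP-2 moderately protects both lines under these conditions, improving clonogenic survival after 2 Gy, with supporting evidence from the two stains. We have not shown a mitochondrial mechanism, because healthier cells would retain their potential anyway. Nor have we established benefit after exposure or in intact skin. Primary keratinocytes and a full radiation dose curve would be sensible next steps.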